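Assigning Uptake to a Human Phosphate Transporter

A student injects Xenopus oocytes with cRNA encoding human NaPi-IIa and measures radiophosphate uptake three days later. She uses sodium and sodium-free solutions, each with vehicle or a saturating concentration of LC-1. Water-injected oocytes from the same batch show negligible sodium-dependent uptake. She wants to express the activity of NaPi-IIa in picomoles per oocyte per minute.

Only one transporter was introduced, and the water-injected controls show no meaningful background. LC-1 misleads when NaPi-IIb or NaPi-IIc also contributes, because it blocks them too. That happens in human kidney vesicles, where measuring NaPi-IIa requires a selective inhibitor such as BAY-767. These oocytes have no such competing activity, so the ordinary subtraction is correct and a second inhibitor is unnecessary.

The student should subtract sodium-free uptake within each treatment, then subtract the LC-1 value from the vehicle value. That difference, in picomoles per oocyte, divided by the incubation time in minutes, is NaPi-IIa activity.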